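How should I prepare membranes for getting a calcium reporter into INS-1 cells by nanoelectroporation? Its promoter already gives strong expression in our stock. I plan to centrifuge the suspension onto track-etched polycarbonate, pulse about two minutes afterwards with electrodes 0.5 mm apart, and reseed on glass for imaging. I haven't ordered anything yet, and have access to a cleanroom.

Best answer: Weak expression is the usual fear with a reporter, but you already know that your promoter works in these cells.

I would look at how short the stay on the membrane is. A temporary support is easily treated as interchangeable, yet the less time there is to form a close contact, the more the speed of sticking can matter. Your centrifuge will land the cells on any material, but two minutes later they may still be lying loosely over the pores. Choose on price alone and you could have hardly any cells to image.

For INS-1, the choice is known to be important even after a spin. Expect very little plasmid delivery on polycarbonate that is bare or treated with polyvinylpyrrolidone or fibronectin, and far more on alumina, probably thanks to a faster seal. Buy membranes with nominal 200 nm pores and about 0.6% porosity, and ask the cleanroom for roughly 12 nm of alumina by atomic layer deposition at 90 °C. This narrows the pores by about 24 nm. Spin at 200g for one minute, and verify delivery with labelled plasmid at your two-minute interval before booking the microscope.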